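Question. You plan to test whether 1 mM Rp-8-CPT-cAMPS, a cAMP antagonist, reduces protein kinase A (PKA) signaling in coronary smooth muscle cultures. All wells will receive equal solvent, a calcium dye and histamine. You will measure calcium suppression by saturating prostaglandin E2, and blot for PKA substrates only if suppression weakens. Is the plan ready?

Model answer. Solvent effects are the obvious concern, but solvent is matched throughout. The weakness is that one strongly stimulated outcome decides whether anything upstream gets examined. When a little activity suffices, losing the rest goes unnoticed. In sea urchin embryos, a brief burst of β-catenin production activates skeletal genes, so blocking all later production makes them seem independent of it.

Calcium suppression probably also needs little, perhaps one saturated pool of PKA. It would persist, the blot would be cancelled, and real inhibition would be missed.

Resistance in function does not imply resistance on a blot, which sums many pools. Blot regardless, including 8-Br-cAMP at a dose giving similar phosphorylation. Expect complete loss of this analog's effect and partial loss of prostaglandin's. Replace the single prostaglandin dose with a full curve, which should move about threefold rightward while keeping its maximum.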